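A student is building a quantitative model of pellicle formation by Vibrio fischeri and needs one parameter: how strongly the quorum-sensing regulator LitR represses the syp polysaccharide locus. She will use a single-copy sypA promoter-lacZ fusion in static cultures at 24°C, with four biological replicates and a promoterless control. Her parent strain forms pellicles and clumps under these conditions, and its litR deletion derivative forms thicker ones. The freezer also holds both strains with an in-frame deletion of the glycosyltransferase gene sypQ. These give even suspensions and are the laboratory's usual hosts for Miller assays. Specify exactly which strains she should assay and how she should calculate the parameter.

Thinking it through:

The sypQ deletions are tempting because clumps spoil a Miller assay. A pipette misses the pellicle, aggregates distort optical density, and both errors would be worse in the litR mutant. Since SypQ is a biosynthetic enzyme, removing it looks unlikely to disturb regulation directly.

But consider where the cells sit in an unshaken culture. With Syp polysaccharide, many are packed together at the air surface, with access to oxygen and locally concentrated autoinducer. Without it, they are dispersed through liquid that becomes oxygen poor. LitR levels depend on quorum signalling, so the deletion could change the very repression she wants to measure. She might get a beautifully reproducible ratio that describes suspended cells and misstates, or even misses, the effect in a pellicle culture. I can't be sure of the size of that difference, but her model would inherit it unnoticed.

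Can the clumping problem be solved instead? Harvesting the entire culture removes the sampling bias, and normalizing a lysate to protein removes the need for optical density. The single-copy fusion makes copy number a small concern, and the promoterless control handles background. So the drawbacks of the pellicle formers can be fixed at the bench, whereas no calculation restores the missing pellicle.

She should assay the parent and its litR deletion, both with sypQ intact, each carrying the reporter or the promoterless control. For each of the four replicates, she should collect pellicle, clumps and liquid together at the time point being modelled, then sonicate on ice until the aggregates are gone and the cells are lysed. She should express beta-galactosidase activity per milligram of protein and subtract the matching promoterless value. The parameter is corrected activity in the litR mutant divided by that in the parent, reported as the geometric mean fold repression with a confidence interval from the log ratios.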